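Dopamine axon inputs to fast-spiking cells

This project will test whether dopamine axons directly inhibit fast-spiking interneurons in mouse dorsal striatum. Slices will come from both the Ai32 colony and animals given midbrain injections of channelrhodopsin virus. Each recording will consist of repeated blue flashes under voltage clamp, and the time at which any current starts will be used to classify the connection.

1. Separate latencies by expression route. Ai32 responses start later, so pooling introduces a technical offset. Lower expression probably explains this, but altered terminal physiology could too.
2. Record a known monosynaptic input for each route under matching conditions. A viral standard can make direct Ai32 responses appear relayed.
3. Calculate each cell's mean single-sweep latency and, separately, its standard deviation. This jitter stays low with both routes here and cannot reveal a fixed lag.
4. Classify cells as probably direct when jitter is low and latency matches their own route's reference.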